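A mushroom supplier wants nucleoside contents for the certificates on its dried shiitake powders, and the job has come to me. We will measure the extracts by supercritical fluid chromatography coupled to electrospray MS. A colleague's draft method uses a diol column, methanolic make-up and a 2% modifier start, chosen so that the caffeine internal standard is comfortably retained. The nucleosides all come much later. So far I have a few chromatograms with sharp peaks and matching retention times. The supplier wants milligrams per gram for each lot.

A quick set of certificates could show differences between lots that really come from the caffeine peak. With this draft, caffeine elutes while the mobile phase is largely CO2, which can make the spray pulse regardless of the make-up. Matching retention times do not rule that out. If caffeine reads a fifth low in one injection, all the nucleosides in it read a quarter high.

In terms of relative standard deviation, independent errors give RSD(ratio) ≈ √(RSD(nucleoside)² + RSD(caffeine)²). The noisier peak dominates, so my priority is to get the standard out of that low-modifier region.

First, I will take a pooled extract through a scouting ramp ending at 50%, using 20 mM ammonium formate in methanol and a column temperature of 40 °C.

Second, I will convert the earliest nucleoside's retention time into a modifier percentage, taking off the time the gradient needs to travel from the mixer through the column.

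Third, I will put the start a few points under that figure. If it comes to 13%, I will try 10%, and gain a shorter gradient too.

Fourth, I will spike the pool and inject it about six times at the new start and six times at 2%. I want the RSDs of the raw caffeine area, the raw nucleoside areas and the ratios side by side. If only the early MS signal wanders while its UV area holds, pulsing is the likely cause. I cannot assume a particular gain, because the evidence is sparse and the behaviour depends on column and interface.

Fifth, I will check that the earliest nucleosides remain separated, since I cannot raise the start if they need weak eluent. Caffeine must also clear the solvent front. If it does not, or the ratios scatter more than the nucleoside areas, I will replace it with a compound that elutes among them. Adenosine would do, in labelled form because mushrooms contain it.

Calibration and the lot measurements will follow once those checks pass.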